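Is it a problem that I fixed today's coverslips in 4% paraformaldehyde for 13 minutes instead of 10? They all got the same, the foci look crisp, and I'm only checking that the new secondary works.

No, that's fine. Fixation in 4% paraformaldehyde for 10 to 15 minutes at room temperature is routine, and crisp foci show that the epitope is still accessible. Note the 13 minutes and carry on.

If you haven't already, stain a spare coverslip without primary and image it at the same exposure. If that one has no foci and little background, your new secondary is good to use.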